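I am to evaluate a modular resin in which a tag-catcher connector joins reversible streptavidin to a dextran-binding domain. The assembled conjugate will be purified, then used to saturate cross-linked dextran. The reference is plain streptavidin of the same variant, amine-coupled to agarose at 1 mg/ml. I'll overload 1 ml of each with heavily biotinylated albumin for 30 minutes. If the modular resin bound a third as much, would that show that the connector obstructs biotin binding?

Incomplete joining is what most people would suspect, but purifying the assembled conjugate removes that explanation.

I'm less comfortable with treating "saturated" as though it meant "equally loaded". Saturation only says that a surface will accept no more. The more machinery each binder brings for attachment, the fewer may fit, probably because each covers more area. Total binding can then fall with no loss of individual function.

Here the machinery is both anchor and connector. Such a conjugate reaches only about 3 nmol of tetramer per ml, against roughly 15 on the agarose. Even at a healthy 1.5 albumins per tetramer, it would hold around 0.3 mg/ml against 1 mg/ml. The supposed result is therefore about what unobstructed sites would give, and I could waste weeks redesigning them.

I'll determine density in nmol per ml of settled resin, using the whole conjugate's mass, since milligrams would flatter it. I'll take bound albumin as input minus flow-through and washes, and divide its moles by those of tetramer. Only a low ratio would suggest impaired binding.

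For choosing a resin at our 1 ml scale, I'll rank by density times that ratio. Removing the connector is unlikely to close the gap, because even the direct fusion, at about 5 nmol/ml, holds only half as much albumin as the less efficient amine-coupled resin.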